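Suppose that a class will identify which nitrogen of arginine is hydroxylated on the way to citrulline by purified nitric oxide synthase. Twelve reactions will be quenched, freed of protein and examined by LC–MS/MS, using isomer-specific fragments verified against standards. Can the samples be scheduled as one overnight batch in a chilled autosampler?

Hydroxyarginine isomers can coelute, but the verified fragments remove that worry.

The plan also identifies an intermediate after a delay, during which continuing reactions can create the very thing being measured. Stored sediment samples, for example, can keep producing labelled carbon dioxide despite added poison, inflating apparent respiration.

For storage to create a false intermediate, the vial must hold something that decays into it. With oxygenases that make Nδ,Nω-dihydroxyarginine, it does. That product probably reverts to monohydroxyarginine without enzyme, so those samples should be aged and reanalyzed before an order is assigned.

Nitric oxide synthase takes another route. Its second oxidation converts hydroxyarginine to citrulline and nitric oxide, leaving no pool of Nδ,Nω-dihydroxyarginine to yield a misleading isomer.

Schedule the single batch, with no aging series. Include the usual blanks and standards, match the diagnostic fragments, and assign the hydroxylated position directly. The class should find Nω.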